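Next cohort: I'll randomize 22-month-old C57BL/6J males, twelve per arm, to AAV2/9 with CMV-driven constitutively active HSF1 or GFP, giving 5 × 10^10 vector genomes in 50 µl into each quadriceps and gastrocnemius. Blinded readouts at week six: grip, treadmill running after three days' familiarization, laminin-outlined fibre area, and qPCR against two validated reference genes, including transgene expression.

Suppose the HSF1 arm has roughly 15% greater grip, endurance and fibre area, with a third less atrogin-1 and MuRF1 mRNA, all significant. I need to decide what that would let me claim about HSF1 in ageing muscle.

Your comparison rests on GFP muscle being a fair baseline, so I'd first ask whether the control could be doing harm. Needle injury, volume and capsid exposure are shared by both arms, and acute injection damage should have largely resolved by week six. GFP itself is unmatched and can injure muscle at very high expression. To explain your result, though, it would have to cost about 13% of fibre area, grip and endurance. Your dose is ordinary for muscles this large, and GFP is only weakly immunogenic in C57BL/6 mice, so that is unlikely. Damage on that scale should also show as infiltrates and excess central nuclei in the sections you are already cutting.

AAV9 can also escape into the circulation, and CMV is active in the heart, which could contribute to running. Expression should be much greater at the injection sites, however, and a cardiac effect would poorly explain larger fibres and lower atrophy gene expression in those muscles. Local action is the simpler reading, assuming your grip test includes the hindlimbs.

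You could claim that six weeks of intramuscular delivery of constitutively active HSF1 is sufficient to improve grip, endurance and fibre size in aged male mice relative to a control vector. The lower atrogin-1 and MuRF1 mRNA is consistent with reduced atrophy signalling, although it doesn't establish that as the mechanism. These endpoints don't distinguish regained muscle from slowed loss, or show that declining endogenous HSF1 causes sarcopenia, but they would be good evidence that activating HSF1 late in life benefits muscle.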